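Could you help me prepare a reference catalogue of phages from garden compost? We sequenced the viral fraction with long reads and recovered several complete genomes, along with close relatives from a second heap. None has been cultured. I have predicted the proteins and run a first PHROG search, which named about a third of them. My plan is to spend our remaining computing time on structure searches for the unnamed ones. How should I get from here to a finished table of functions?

Include the named proteins in those structure searches. That is the most useful change you can make. A tiny E-value tells you that a protein resembles a family, but the family itself may carry the wrong name, and your present plan would never test it.

First, standardize the family assignments. Build profiles with HHblits against UniRef30, search PHROG, and retain matches with at least 80% probability and an E-value no greater than 1e-4.

Second, read each genome's full annotation for repeats of roles that usually occur once, such as the portal or either terminase subunit. If two small subunits appear, the one next to the large subunit is the better candidate, and the other needs explaining.

Third, run all profiles against pdb70. Look at hits with probability over 80% and E-value under 1e-3, and inspect the alignments. A shared DNA-binding domain, for instance, cannot establish what the whole protein does.

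Fourth, examine the genes on either side and ask which proposed function belongs in their pathway.

Fifth, decide. Replace a name when structure and neighborhood favor the same alternative, however good the PHROG score. The September 2021 label on phrog_800 illustrates the pattern: in Kuttervirus it gives a surplus small terminase, with a kinase-like structure and nucleotide metabolism neighbors, so "putative deoxynucleoside kinase" is the better description. Write "uncertain" if your evidence conflicts or says nothing useful. Retain names that fit, and never reject one merely for its location, since phages exchange genome segments.

Last, use the second heap to see whether the gene arrangement recurs, and make sure each genome still has a gene for any essential role you removed. Seeing the same label there adds no independent support.

Give the catalogue columns for the original label, release, final call and evidence. One known example cannot predict how many corrections you will need, and each will be provisional until tested biochemically.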